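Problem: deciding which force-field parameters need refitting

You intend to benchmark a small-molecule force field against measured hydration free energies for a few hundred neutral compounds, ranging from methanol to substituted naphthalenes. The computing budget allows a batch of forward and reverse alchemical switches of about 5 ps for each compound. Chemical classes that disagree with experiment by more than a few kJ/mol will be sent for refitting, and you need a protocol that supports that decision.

Action: Run the switches with negative-smoothness enveloping distribution sampling (EDS), leaving soft-core interactions in place.

Reason: Linear coupling almost always dissipates more in fast hydration switches. It can contribute roughly 2 kJ/mol of additional error, rising toward 10 kJ/mol if the soft core is poorly tuned. A benchmark would blame that error on the force field.

Procedure:

1. Choose soft-core Lennard-Jones and electrostatic terms. The AMBER18 form with α = 0.5 and β = 12 Å² is serviceable.
2. Sample each compound decoupled (A) and coupled (B), obtaining the mean μ and standard deviation σ of U_B−U_A for both.
3. Take s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B) as the initial smoothness and E(λ) = (1−λ)μ_A + λμ_B as the offset.
4. Switch both ways between λ = 0 and 1 on U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)].
5. Add E(1) to the A-to-B estimate before comparing it with experiment.

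Interpretation: Errors near 4 kJ/mol remain typical at 5 ps. Screen with EDS, repeat the outliers at 10 ps, where either coupling reproduces equilibrium values, and refit only the classes that still disagree.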